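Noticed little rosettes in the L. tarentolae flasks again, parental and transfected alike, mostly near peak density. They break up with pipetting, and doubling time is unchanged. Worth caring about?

No, that sounds normal. Leishmania promastigotes, including L. tarentolae, commonly form rosettes with their flagella pointing inward, particularly in dense cultures. Seeing them in the parental line argues against any effect of your construct, and easy dispersal with an unchanged doubling time says the cells are healthy.

They mainly matter when you need single cells. Rosettes make counts low and erratic, look like large events in flow cytometry, and can give you mixed clones. Pipette gently five to ten times before counting or plating, and take cells from mid-log cultures for transfection and cloning. For flow, pass them through a cell strainer and gate on singlets.

If you would like fewer of them, passage a little earlier or grow the cultures with gentle shaking. There is no need to change the medium or thaw a new vial.

I would only look again if the clumps became large and hard to disperse, appeared well before peak density, or came with slower growth or many rounded, immotile cells. In that case, check for contamination and make up fresh medium with fresh hemin. Otherwise, carry on as you are.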